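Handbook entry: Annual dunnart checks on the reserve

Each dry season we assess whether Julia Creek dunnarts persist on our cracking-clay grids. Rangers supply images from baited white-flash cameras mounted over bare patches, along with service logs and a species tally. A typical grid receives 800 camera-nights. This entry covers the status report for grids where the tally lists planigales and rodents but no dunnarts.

1. Set the other species aside as evidence of absence. They can visit freely while cameras detect resident dunnarts at roughly a tenth of the nightly box-trap rate.
2. Establish each method's dunnart rate on occupied grids. Results elsewhere are mixed, so verify the gap locally by alternating methods. Remove camera bait during trapping so that it does not compete.
3. Calculate p as independent detections per working trap-night. Require ten-minute gaps between camera events, because one visit produces many photographs.
4. Report P = 1 − (1 − p)^n for the grid's n nights. If p is around 0.0005, our usual effort gives about one chance in three, so an occupied grid will usually look empty.
5. Recalculate at the count's Poisson limits, because a few events give a very uncertain rate.
6. When P is low, record "inconclusive" and set 100 box traps, 50 m apart, with peanut butter and bacon for seven cool, dry-season nights. Plan repeat sessions, since one can miss residents.
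7. Log traps filled by rats. Limited observations suggest that cameras may do better when traps are saturated.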